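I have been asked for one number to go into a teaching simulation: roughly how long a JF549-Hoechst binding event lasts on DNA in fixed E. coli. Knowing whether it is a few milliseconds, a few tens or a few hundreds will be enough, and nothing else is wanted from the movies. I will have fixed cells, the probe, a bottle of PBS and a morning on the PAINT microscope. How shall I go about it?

I should first ask whether PBS will cost me anything. It would if I wanted the finest DNA image, since rhodamine–Hoechst probes in fixed bacteria give more photons and better precision in Tris with cysteamine. But I only want an approximate duration, and events last about as long in either buffer. Making the other solution would leave my answer essentially unchanged.

My procedure can therefore be the ordinary one.

1. I'll give the fixed cells 45–60 minutes in 0.5% Triton X-100 and wash them into PBS.
2. I'll add probe at 400 pM, going towards 800 pM only if events are scarce. Spots must stay well separated, or two visits could be mistaken for one long one.
3. I'll use highly inclined illumination within 1–5 kW/cm², choosing a power that shows single molecules clearly without needless bleaching.
4. I'll collect 10,000–15,000 frames with 20 ms exposures and note the actual interval between frames. I expect events of roughly 20–50 ms, so most should occupy only a few frames at most.
5. I'll localise the spots within cells and link those that appear at the same position in consecutive frames, allowing for localisation error. I'll keep single-frame events, because discarding them would inflate the estimate.
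6. I'll multiply each event's frame count by the frame interval, inspect the distribution and take the median as the typical duration.

This will be a coarse figure. A molecule present for part of a frame can be counted for all of it, and bleaching can end a signal before the probe leaves. I'll describe the result as an approximate visible duration and give the exposure beside it. That is enough to distinguish the timescales the simulation cares about, so I'll run the measurement in PBS.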